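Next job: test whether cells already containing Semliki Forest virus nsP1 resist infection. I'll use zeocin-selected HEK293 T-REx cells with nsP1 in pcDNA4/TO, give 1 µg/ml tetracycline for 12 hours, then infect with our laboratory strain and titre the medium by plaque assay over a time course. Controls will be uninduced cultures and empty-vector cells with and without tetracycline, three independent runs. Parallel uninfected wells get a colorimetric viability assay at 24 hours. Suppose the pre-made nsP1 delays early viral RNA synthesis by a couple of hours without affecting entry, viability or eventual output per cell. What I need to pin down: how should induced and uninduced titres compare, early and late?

Tetracycline releases the Tet repressor from the promoter, so induced cells will hold nsP1 before the virus arrives. Plaque assays on the medium measure accumulated infectious virus, which rises steeply and then plateaus. A two-hour lag in RNA synthesis should shift that curve about two hours later without lowering its plateau.

Could the construct make much more nsP1 than infection does? It might, but that would matter for a claim about natural superinfection exclusion. My question is whether cells preloaded with nsP1 resist infection, and with entry, viability and eventual output intact, the level does not alter the prediction.

Induced titres should be lower early, plausibly by severalfold to tenfold or more during the steep rise, as a rough estimate. They should then catch up with uninduced titres late. Empty-vector cultures should match with and without tetracycline. I'll use a high multiplicity for a synchronous single cycle, wash off the inoculum, and sample every two hours to 12 hours, then at 24. An early gap that closes will mean that nsP1 delays infection without preventing it.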